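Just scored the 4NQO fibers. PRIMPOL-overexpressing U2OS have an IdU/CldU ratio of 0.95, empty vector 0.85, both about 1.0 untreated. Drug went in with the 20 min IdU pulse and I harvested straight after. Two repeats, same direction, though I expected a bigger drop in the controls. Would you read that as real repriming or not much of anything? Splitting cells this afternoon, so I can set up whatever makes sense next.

I'd call it suggestive, but not yet evidence of repriming. The direction is right, but a 0.10 difference over two repeats is within ordinary fiber variation, and your controls slow too little to leave much to rescue. The likeliest reason is the short exposure: 4NQO needs metabolic activation, so much of that 20 minute track was probably made before many adducts formed. Low dose or tired stock comes next.

This afternoon, I'd seed both lines to reach 50 to 70% confluence on labelling day, with enough dishes for the following:

1. Widen the window in the empty vector cells. Give 20 minutes of CldU, then 60 minutes of IdU with fresh 4NQO at your current dose and at two and four times that. Normalise to untreated cells on the same schedule, and pick a dose giving about 30 to 50% shortening.
2. Include a positive control of 20 J/m² UV-C between the pulses. If UV slows forks and 4NQO doesn't, replace the stock or use UV for the comparison. If new stock also does little, adducts may need longer to form, though 4NQO may not lag that much. To check, give CldU, treat for an hour, wash, and wait zero, one or three hours before an equal IdU pulse. Measure the colours separately, as they needn't touch, and match the gaps in vehicle controls.
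3. Run S1 nuclease on both lines, with and without drug, which is the deciding experiment. Permeabilise in CSK buffer with 0.5% Triton for about 10 minutes, then give 20 U/mL S1 or buffer alone for 30 minutes at 37 °C, in zinc-containing acetate buffer at pH 4.6. Scrape the nuclei into PBS with 0.1% BSA to limit losses.

Score 150 to 200 fibers per condition blind and compare medians across three independent experiments. Check absolute CldU lengths too, because ratios can hide different baseline speeds.

Repriming predicts longer IdU tracks in treated overexpressers that shorten with S1 more than the controls do. If you see that, follow up with catalytically dead PRIMPOL at matched expression. If the controls slow properly but there is neither rescue nor extra S1 sensitivity, confirm expression by western, then treat the original difference as noise.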